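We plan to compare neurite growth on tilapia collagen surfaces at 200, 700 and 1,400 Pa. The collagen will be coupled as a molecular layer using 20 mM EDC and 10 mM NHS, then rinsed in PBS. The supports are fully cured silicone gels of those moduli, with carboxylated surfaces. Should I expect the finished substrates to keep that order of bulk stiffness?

A familiar reagent ratio in a stiffness series can be troublesome when the reaction itself builds the gel. If tilapia collagen is gelled directly with EDC, an NHS:EDC ratio of 0.5 gives an unexplained nonlinear response to dose, and 0.1 is the better choice.

For that to arise, though, the crosslinked collagen has to bear the load. Yours is a molecular coating, and the bulk modulus comes from a silicone network that is already cured and that EDC does not crosslink. Expect the three substrates to stay in order, close to their starting values. Go ahead with 20 mM EDC and 10 mM NHS on all three.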